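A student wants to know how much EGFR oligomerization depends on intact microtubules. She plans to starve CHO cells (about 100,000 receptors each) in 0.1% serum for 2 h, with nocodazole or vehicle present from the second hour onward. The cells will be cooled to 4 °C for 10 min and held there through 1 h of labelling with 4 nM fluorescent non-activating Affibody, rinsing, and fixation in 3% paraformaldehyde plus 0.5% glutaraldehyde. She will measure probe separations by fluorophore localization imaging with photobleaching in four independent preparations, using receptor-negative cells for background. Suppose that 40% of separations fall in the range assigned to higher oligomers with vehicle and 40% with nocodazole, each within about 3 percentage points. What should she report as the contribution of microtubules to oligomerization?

For this comparison to work, I need the vehicle cells to have intact microtubules when the receptors are fixed. They do at the end of starvation, but they then spend at least 70 minutes at 4 °C. Most microtubules in cultured mammalian cells are cold-labile and disassemble within minutes to tens of minutes. A small stable subset may survive in CHO cells, but most of the network would have to survive to make this a valid control. I expect both groups to be largely depolymerized at fixation.

Could a difference created during the warm nocodazole hour persist anyway? That would require the oligomers to stay locked in place throughout labelling. Cold slows membrane diffusion without stopping it, and an hour leaves ample opportunity for noncovalent complexes to rearrange, so I can't count on that memory. Chilling also changes lipid packing, which could shift clustering in both groups, although the loss of the control's microtubules is enough by itself to undermine the comparison.

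So I would expect matching values whether or not microtubules matter in a warm cell. The 3-point precision only tells me that two similarly depleted samples agree, and receptor-negative cells cannot expose the problem.

She should report that about 40% of separations fell in the higher-oligomer range in chilled cells, with no detectable additional effect of nocodazole, and that the contribution of microtubules cannot be determined from this experiment. She should not report zero. To measure it, I would treat and label at 37 °C and add warm fixative, checking that the non-activating Affibody stays at the surface. Alternatively, she could fix warm and label afterwards, if binding survives fixation. Tubulin staining of parallel samples should confirm an intact network with vehicle and its loss with nocodazole at the moment of fixation.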